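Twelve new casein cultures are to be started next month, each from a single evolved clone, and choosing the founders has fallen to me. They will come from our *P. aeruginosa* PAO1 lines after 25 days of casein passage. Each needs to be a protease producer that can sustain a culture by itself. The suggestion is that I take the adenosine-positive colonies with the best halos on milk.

I should screen every candidate on N-acetyl-L-glutamate (NAG) before choosing. Good halos will include any rpoS mutants, which can be a quarter of such a population and make poor founders because they lack the aminopeptidase PaAP. Their success among cooperators may come from using shared PaAP without paying for the RpoS regulon, or from functions freed from RpoS repression.

I'll patch candidates onto ammonium-free M9 agar with 0.5% NAG and 0.5% sodium pyruvate, alongside the ancestor and its rpoS null. Anything showing marginal growth or none after 24 hours at 37°C is out.

Since partial mutants can survive that cut, the shortlist goes into liquid NAG at an OD600 of 0.05 for 18 hours. I want readings above 1, like wild type, and will drop laggards around 0.2. A few rejects can be confirmed by rpoS sequencing and by 24 hours in M9 with 1% caseinate, alone and at 1:99 with a psdR-matched cooperator.

All twelve founders will come from clones that pass milk, adenosine and both NAG tests.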